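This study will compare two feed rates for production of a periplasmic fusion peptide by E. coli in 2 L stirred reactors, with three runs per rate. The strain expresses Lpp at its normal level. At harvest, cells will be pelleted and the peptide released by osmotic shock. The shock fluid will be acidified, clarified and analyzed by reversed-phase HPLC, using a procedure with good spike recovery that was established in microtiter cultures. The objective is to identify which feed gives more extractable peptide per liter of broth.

HPLC will be the primary assay. We considered whether acid preparation might conceal product, as it can in reactor supernatants after strong Lpp knockdown. In that setting, the weakened envelope sheds vesicles that probably enclose the peptide, and titers must come from SDS-solubilized supernatant on a Tricine gel until HPLC agrees. Our strain retains normal Lpp, and we are measuring soluble peptide released from harvested cells. The cause of that loss is absent, so no gel comparison is planned.

Each analytical batch will include a purified peptide calibration series, a blank and a spiked extract. We will integrate the intact product peak and dilute any sample that exceeds the linear range. Concentration will be corrected for dilution, multiplied by the shock fluid volume and divided by the volume of broth from which the cells came.

Duplicate preparations will be averaged to give one value per reactor. We will report the difference between feed rates with a 95% confidence interval, treating each reactor run as the independent unit.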